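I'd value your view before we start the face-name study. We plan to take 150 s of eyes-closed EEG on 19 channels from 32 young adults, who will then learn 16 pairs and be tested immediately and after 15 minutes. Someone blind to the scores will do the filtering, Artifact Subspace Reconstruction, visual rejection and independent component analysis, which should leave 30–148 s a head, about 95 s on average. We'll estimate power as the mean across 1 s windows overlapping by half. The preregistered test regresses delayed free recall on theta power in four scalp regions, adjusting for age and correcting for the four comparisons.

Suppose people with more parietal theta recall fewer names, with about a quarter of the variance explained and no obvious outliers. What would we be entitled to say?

My first thought is that people will differ in how much EEG survives cleaning, and restless participants might also learn less. Could that manufacture the slope? Power averaged over fixed 1 s windows has the same expected value and frequency resolution however many windows contribute, so a short record is less precise without being systematically higher. Even 30 s gives up to 59 overlapping windows, which I'd roughly estimate leaves 10–20% sampling error in theta power. Differences between people are commonly severalfold, so this should only weaken the association slightly, even if duration tracks recall.

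I also wonder whether the surviving data differ in quality, since blind cleaning wouldn't cancel artifact left preferentially in poor learners. To explain a correlation of 0.5 alone, though, contamination would need to correlate about 0.7 with both theta and recall, or more strongly still with one of them. Eye activity is mainly frontal, muscle activity is mainly faster than theta, and gross movement is what this pipeline removes best. With no outliers driving the fit, I find that explanation unlikely.

Then I consider how precise the result would be. With 32 people and age in the model, a partial correlation near −0.5 gives p of about 0.004, or about 0.02 after correcting for four tests. The unadjusted 95% interval runs roughly from −0.2 to −0.7, so the direction is better established than the size, and the best of four regions tends to flatter the effect.

I think you could say that, in this sample of young adults, higher resting eyes-closed parietal theta power was associated with poorer name recall after 15 minutes, adjusting for age and surviving the preregistered correction. Unequal recording lengths don't undermine that. I'd report the quarter of the variance as an imprecise in-sample estimate, without claiming causation or that parietal theta predicts better than the other regions.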